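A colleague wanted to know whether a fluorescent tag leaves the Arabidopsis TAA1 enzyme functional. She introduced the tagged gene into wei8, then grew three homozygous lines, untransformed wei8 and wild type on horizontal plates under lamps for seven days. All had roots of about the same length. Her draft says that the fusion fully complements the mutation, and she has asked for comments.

The claim is not yet supported, because untransformed wei8 passed the same test. Its auxin deficiency barely affects root length on horizontal plates in the light, so an inactive fusion could give exactly this result. She needs an assay in which the mutant has an obvious defect to correct.

The essential revision is to keep the plates vertical through three days of darkness followed by four of continuous light. Even the single mutant should then show poor gravitropism and meristem degeneration, which are more familiar from wei8 tar2. Changing only the lighting should shorten its roots, but standing the plates up exposes much more.

She should sow all five genotypes in a row on the surface of each replicate plate, using MS with 1% sucrose and about 1% agar. After three days at 4°C and two hours of light to trigger germination, she should run the seven-day schedule at about 22°C.

Before touching the seedlings, she should photograph them. For each root she needs its length and its vertical growth index, calculated as the downward distance from base to tip divided by that length. She should then stain the tips with propidium iodide and use confocal images to record meristem size and the proportion that have degenerated.

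The controls must be read first. Wild type should head downward with orderly tips, and untransformed wei8 should be plainly abnormal. Support for the vertical effect is largely images from a single laboratory, so she must establish its strength in her own chamber. If the controls look alike, she should compare orientations and light schedules and adopt the most discriminating combination.

Restoration of direction and meristem structure would then support a functional fusion in seedling roots, though not necessarily in other organs. Any supporting auxin measurements should use identical conditions, and each legend should state orientation and light history.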